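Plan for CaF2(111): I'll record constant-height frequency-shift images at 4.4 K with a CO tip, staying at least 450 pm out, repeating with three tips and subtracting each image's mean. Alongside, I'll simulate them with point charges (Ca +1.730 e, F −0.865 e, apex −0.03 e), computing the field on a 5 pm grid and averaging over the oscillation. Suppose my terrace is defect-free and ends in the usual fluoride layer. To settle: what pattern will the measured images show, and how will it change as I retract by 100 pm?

The frequency shift reports the vertical force gradient averaged over the oscillation. Above an ionic crystal, its lateral variation at long range comes from the periodic electric field acting on the slightly negative CO apex. Here the top fluorides form a hexagonal lattice with a spacing of about 386 pm, with calcium about 79 pm lower and the next fluorides another 79 pm down.

Is one point charge too crude for the tip? Pauli repulsion and CO bending need appreciable electron overlap, which sets in at roughly 300–350 pm between nuclei, and they should be negligible at 450 pm. Van der Waals attraction is substantial but nearly uniform laterally, so subtracting the mean removes almost all of it. The extended charge cloud samples a field dominated by one spatial period, so it mainly rescales the contrast without changing its pattern or decay. The point charge is adequate over my range.

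The images should show a hexagonal lattice with threefold symmetry and three distinct sites per cell. The top fluorides repel the apex and give the least negative frequency shift, appearing bright. The calcium sites attract it and appear darkest. The sites above the lower fluorides are intermediate, closer to calcium in brightness.

The leading Fourier component decays as exp(−z/λ), where λ = √3a/(4π), or about 53 pm for a = 386 pm. The next component has a decay length of about 31 pm and is already insignificant. Retracting by 100 pm therefore multiplies the contrast by exp(−100/53), or about 0.15. At fixed amplitude, oscillation averaging leaves this ratio unchanged.

I expect all three tips to reproduce the simulated pattern, with modest differences in overall amplitude. On retraction, the same pattern will become roughly six to seven times fainter, with no shift or contrast inversion.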